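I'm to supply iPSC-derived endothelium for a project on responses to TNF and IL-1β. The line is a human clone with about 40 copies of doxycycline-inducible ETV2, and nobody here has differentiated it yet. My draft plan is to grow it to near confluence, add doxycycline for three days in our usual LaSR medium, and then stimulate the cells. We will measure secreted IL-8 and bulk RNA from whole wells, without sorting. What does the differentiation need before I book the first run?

If I ran the draft as written, I could end up reporting an endothelial cytokine response from wells that are mostly something else. In LaSR, a high-copy iPSC clone can give only about 30% CD31+CD144+ cells, and supernatants and bulk RNA pool every cell present. Even mTeSR gives only about 80%. Three days in plain DMEM/F12 gives over 95%, so the induction medium is what I need to change.

I have to take the right bottle. Advanced DMEM/F12, the base of LaSR, contains insulin, and adding insulin to plain medium lowers purity. As a precaution, I'll also keep ITS and standard B-27 out of the induction.

My steps will be these.

1. I'll maintain the line in mTeSR, then seed 2 million single cells per well of a six-well plate on Matrigel, in mTeSR with 10 µM Y-27632.
2. After 24 hours, with the wells nearly confluent, I'll rinse and switch to plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. Since the clone is new, I'll induce parallel wells in LaSR.
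3. I'll feed daily, harvest with Accutase at 72 hours, and count live CD31+CD144+ cells in both conditions.
4. Cell numbers fall in plain medium, so I'll replate at about 30,000/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. B-27 is fine by then.
5. I'll feed the next day and use the cells after two days of expansion, expecting about 99% purity and roughly four cells per stem cell seeded.

If plain medium approaches 95% on day three, I'll adopt it and add wells if cells are scarce. If it falls short and LaSR does better, I'll keep LaSR. If both are poor, I'll check confluence, ETV2 induction and copy number. For now, I'll order plain DMEM/F12 and schedule the cytokines for six days after seeding.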